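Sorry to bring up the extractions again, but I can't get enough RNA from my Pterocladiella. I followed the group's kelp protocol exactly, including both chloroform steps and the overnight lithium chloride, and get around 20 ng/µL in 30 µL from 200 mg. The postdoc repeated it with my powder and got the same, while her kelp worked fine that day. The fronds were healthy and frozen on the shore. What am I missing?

The likeliest problem is the protocol's fit, since you both got the same result. CTAB and LiCl suit kelp's phenolics and alginate. Agar-producing reds like Pterocladiella carry fewer interfering compounds, so the long handling and precipitation mostly just lose RNA.

Try a standard plant RNA kit with quick guanidine lysis and a silica column, rather than one specialised for polysaccharides. This often recovers several times more. Lyse at room temperature to dissolve less agar, spin out the debris before loading, and treat with DNase. Species differ, so compare both methods on the same powder by Qubit and gel.

If yield stays low, double the buffer, grind young tips more finely and pool several preps into one small elution. If you keep CTAB, try replacing LiCl with an equal volume of isopropanol plus glycogen, followed by a column cleanup. Your present 600 ng, if clean and intact, is already enough for RT-qPCR and many RNA-seq kits.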